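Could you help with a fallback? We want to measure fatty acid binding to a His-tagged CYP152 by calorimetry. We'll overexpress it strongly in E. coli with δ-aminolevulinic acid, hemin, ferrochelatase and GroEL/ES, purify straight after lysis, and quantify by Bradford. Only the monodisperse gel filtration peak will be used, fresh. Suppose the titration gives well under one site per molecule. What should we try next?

Most people would suspect aggregation, but a fresh, monodisperse peak makes that unlikely. I'd look at the step where protein concentration becomes a count of complete binding sites. When cells make a great deal of a cofactor-dependent protein, some can stay unfilled while remaining soluble enough to purify with the rest.

Your pocket is built around heme, and CYP152s can be 45–60% heme-free even with your supplements and helpers. Nobody has established why. If those molecules bind fatty acid poorly, your stoichiometry will read low, and you might wrongly write off the batch as denatured.

Measure heme by pyridine hemochromagen and divide by moles of enzyme. If the ratio is low, load the next batch in the lysate, where much of the apoprotein will still accept heme. After clarifying with 0.1% polyethylenimine and centrifugation, incubate for 16 hours with 0.02 mg hemin per mg total protein, then spin and purify. Expect roughly 50% more holoenzyme, with occupancy leveling off near three quarters. Confirm that fatty acid shifts the Soret band toward 390 nm, since stray hemin also counts in the assay, and interpret the titration using the measured occupancy.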